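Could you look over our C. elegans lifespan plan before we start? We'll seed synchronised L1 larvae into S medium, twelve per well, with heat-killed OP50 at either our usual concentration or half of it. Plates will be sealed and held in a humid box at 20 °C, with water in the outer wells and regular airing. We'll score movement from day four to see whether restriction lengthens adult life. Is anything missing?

Evaporation is the usual worry in long microplate assays, but your seals and humid box cover that.

I'm more interested in your giving growing animals less of a diet that has already been altered. Changing a medium can remove things nobody meant to remove, and one normal outcome doesn't show that enough remains for other conditions. Mouse B cells briefly deprived of serum still switch to IgG1 antibodies, for instance, but switch poorly to IgE, because they've lost the serum's glucocorticoids.

In your case, heating probably removes nutrients needed for larval growth, and normal development on the usual ration says nothing about the reserve. You could end up scoring arrested larvae, or a few unrepresentative escapers, and calling the result life extension.

Halving heat-killed E. coli can be enough to send larvae into dauer, even though live bacteria can be diluted around thirtyfold. That boundary isn't well measured, and yours may differ. I'd keep all the larvae on your usual ration, wash them as young adults, and assign the diets then. If you need restriction from L1, spend a week testing this batch first. Look for thin, dark larvae that aren't pumping, confirm them by survival in 1 percent SDS, and proceed only at a ration where nearly all become adults.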